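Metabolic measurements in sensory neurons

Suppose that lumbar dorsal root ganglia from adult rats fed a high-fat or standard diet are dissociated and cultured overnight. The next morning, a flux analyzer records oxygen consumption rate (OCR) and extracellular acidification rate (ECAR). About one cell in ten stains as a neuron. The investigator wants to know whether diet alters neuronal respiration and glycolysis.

Purification risks losing large neurons and may be unnecessary. Non-neuronal cells can contribute minimally even to ECAR, probably because neurons are much larger. Evidence is limited, so verify this. Shortly after plating on uncoated plastic, wash the weakly adherent neurons out of sister wells. Assay these beside mixed wells the next day, then stain to confirm that plenty of non-neuronal cells remained. For each readout, their share is (washed rate / mixed rate) × (non-neuronal count in mixed wells / non-neuronal count in washed wells). Keep the mixed culture if that share cannot plausibly explain the dietary effect.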